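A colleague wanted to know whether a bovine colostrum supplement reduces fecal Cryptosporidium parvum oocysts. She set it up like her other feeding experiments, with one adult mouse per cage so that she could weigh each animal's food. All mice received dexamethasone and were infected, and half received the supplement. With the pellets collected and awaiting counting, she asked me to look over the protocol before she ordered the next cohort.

My review recommended changing the housing. Immunosuppressed mice living alone can develop much weaker infections. Expect only a little over half to shed, against nearly all in fours, with counts several-fold to tens of times lower. Colostrum would then have little to reduce. She should keep four mice per cage, randomize and analyze by cage, and separate marked animals for only about ten minutes to collect pellets. The size of the housing effect is uncertain, so she should count her existing controls first. If they shed reliably, her arrangement remains reasonable.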